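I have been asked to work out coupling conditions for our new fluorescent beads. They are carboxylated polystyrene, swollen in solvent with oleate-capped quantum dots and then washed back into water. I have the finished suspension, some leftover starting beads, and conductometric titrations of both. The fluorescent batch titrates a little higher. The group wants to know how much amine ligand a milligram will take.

My first thought is to use the titration, but that only counts what a proton can reach. These dots tend to gather at the bead surface despite being hydrophobic, probably binding and blocking carboxyls, while their oleate seems to add titratable groups. The total can rise as usable sites disappear, and the starting beads would mislead me too. After swelling I should pencil in about a third of unloaded capacity. That guess rests on one non-crosslinked system, so I need to measure the fluorescent batch itself.

I will run both batches together in replicate, using a reporter that I can couple, release and read away from the beads.

1. I will activate about 5 mg per tube for an hour with excess EDC/sulfo-NHS in MES at pH 5, and include tubes without EDC to reveal adsorption.
2. I will move the beads into pH 8 phosphate and leave them overnight with N-APPA, an amine carrying a pyridyl disulfide. A higher dose will tell me whether I have reached saturation.
3. After washing out free reporter, I will cleave with about 4 mM TCEP for 45 minutes.
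4. I will pellet the beads, wash twice and pool the supernatants, then read the released 2-thiopyridone at 343 nm, free of bead scattering and dot absorbance.
5. I will calculate nmol/mg as 10⁶AV/(εlm). Here A is blank-corrected absorbance, V is pooled volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is the path in cm and m is bead mass in mg.

Beads swollen without dots will show what the solvent alone does, and electron microscopy, if available, will show where the dots sit. A less negative zeta potential would worry me, but a steady one would not clear the batch.

I will give the group the loaded beads' measured capacity, marked as a ceiling for proteins or DNA, whose input needs separate optimization.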